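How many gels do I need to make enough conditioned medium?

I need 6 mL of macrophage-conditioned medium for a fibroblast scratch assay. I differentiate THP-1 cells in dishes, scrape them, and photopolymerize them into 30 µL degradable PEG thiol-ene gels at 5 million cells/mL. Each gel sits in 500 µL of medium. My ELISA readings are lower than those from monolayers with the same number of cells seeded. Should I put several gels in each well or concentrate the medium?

Stain a gel for live and dead cells before scaling up. THP-1 macrophages made on plastic can survive photoencapsulation badly, even when monocytes tolerate the same cure. Your weak signal may reflect fewer living cells, and concentrating the medium would also concentrate whatever the dead ones released onto your fibroblasts.

I would reverse your order. Cast untreated monocytes at your current density, then keep each gel for 72 hours in RPMI with 10% serum and 200 nM PMA. Wash at least twice and collect in PMA-free medium. Include identically treated cell-free gels, since leftover PMA can affect fibroblasts.

Follow survival by confocal imaging on days 1, 3, and 7. Release cells from spare gels with collagenase and confirm that CD11b and CD68 resemble your dish-grown macrophages. Not every lab sees this benefit, and support comes from one soft gel, so test your old order alongside.

Then remeasure secretion per viable cell to decide whether you need more cells per well. Twelve wells nominally supply 6 mL, so prepare a few extra.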